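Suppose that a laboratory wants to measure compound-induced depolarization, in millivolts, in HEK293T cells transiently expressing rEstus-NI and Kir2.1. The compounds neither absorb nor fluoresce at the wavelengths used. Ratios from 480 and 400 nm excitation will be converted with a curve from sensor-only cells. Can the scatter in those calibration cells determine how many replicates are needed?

Optical artefacts from the compounds, the usual concern, are excluded by their spectra. However, the samples contain a component that the standards lack. If that component acts on the detector, the standards misstate its sensitivity, and if the amount varies, they understate the noise too.

The component here is Kir2.1, whose abundance differs among transiently transfected cells. At equal DNA masses it takes away about half the rEstus-NI response. Strong expression moves the midpoint from about −100 toward −50 mV and can abolish the signal. The calculation would promise too much precision, and extra wells would merely converge on a wrong voltage.

Kir2.1 alters the indicator itself, probably by contact and without needing to conduct, and excitation ratios do not cancel the effect. The laboratory should first try Kir2.2, adjusting its DNA against measured resting potential, or use rEstus-NI-A79W, which loses only about a seventh of its response. It should then calibrate from −120 to +80 mV at the assay's channel expression, and calculate replicates from those cells.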